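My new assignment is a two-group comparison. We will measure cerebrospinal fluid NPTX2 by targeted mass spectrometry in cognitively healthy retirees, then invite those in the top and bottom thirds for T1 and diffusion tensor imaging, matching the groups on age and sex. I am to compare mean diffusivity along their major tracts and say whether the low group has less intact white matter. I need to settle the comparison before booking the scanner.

Matching on age and sex doesn't match ventricles. In older adults without dementia, the link between low NPTX2 and high diffusivity weakens, usually losing significance, after ventricular adjustment, and I should expect that with groups too. An anisotropy cutoff won't protect me. I'll take the standardized residual of ventricular volume regressed on intracranial volume and estimate the group difference with and without it, in the same people. A smaller difference won't tell me whether I removed artifact or true degeneration. Both differences go in the report, with confidence intervals.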